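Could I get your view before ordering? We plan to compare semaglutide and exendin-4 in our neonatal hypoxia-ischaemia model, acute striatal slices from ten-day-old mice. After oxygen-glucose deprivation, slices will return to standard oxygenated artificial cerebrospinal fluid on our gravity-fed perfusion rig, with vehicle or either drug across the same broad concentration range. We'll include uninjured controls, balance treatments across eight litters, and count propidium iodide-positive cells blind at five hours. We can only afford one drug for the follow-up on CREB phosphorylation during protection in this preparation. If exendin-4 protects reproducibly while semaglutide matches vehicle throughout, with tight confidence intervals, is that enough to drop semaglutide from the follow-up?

I need to work out whether this result could make me choose the wrong drug. Litter effects and counting bias are covered by balancing and blinding. A missed dose is unlikely across a broad range, and tight intervals, with litters as the replicates, would exclude a useful effect hidden in noise. Protection by exendin-4 would also show that the injury is rescuable and that the assay can detect rescue at five hours.

What else could make semaglutide look inactive? It binds albumin strongly, but standard artificial cerebrospinal fluid contains none, so that cannot lower its free concentration. The absence of carrier protein does leave a lipidated peptide prone to sticking to reservoirs and tubing, and it might penetrate the slice more slowly. I cannot tell how large those losses would be. Since both drugs act at the GLP-1 receptor, I would take poor delivery seriously as an explanation for such a clean split. Semaglutide might also protect later, or in an intact animal where its long half-life matters.

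Would any of that change the purchase? The follow-up concerns CREB phosphorylation during protection in this same preparation, so it needs a drug that protects these slices, in this solution, on this rig. If semaglutide is lost in the tubing now, it will be lost there in the follow-up too. Measuring recovery or adding carrier might eventually give me a second usable drug, but only one is affordable and exendin-4 would already do the job. Delivery would matter for a claim that semaglutide is intrinsically less neuroprotective, which this choice does not require.

I see little risk of choosing wrongly on that result. I would order as planned and, if the comparison comes out that way, drop semaglutide and take exendin-4 forward.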